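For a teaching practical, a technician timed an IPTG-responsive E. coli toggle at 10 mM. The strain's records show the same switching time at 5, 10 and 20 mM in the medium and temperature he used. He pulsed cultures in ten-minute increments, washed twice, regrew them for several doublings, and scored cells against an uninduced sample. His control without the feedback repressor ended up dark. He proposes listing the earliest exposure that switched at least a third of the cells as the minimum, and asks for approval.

Data like these arise because inducer relieves repression, allowing the opposing repressor to build up until the new state can sustain itself. Cells that pass that point before washout stay on, and the others fall back. A time course at one concentration overstates the minimum when more inducer would have brought cells to that point sooner. That is a real risk when the dose is known only to work under continuous induction.

Here, switching time is already known to be unchanged from 5 to 20 mM in the same strain and conditions. His 10 mM lies on that plateau, so there is no reason to expect a higher dose to shorten the pulse or to repeat the concentration series. Varying time alone was the right design.

The readout is also sound. Outgrowth and the dark control argue against leftover IPTG or reporter, and the uninduced sample provides a suitable cutoff. Approve his value, to the ten-minute resolution of the sampling. The handout should give it along with the 10 mM concentration, the fraction switched and the interval between washing and measurement.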